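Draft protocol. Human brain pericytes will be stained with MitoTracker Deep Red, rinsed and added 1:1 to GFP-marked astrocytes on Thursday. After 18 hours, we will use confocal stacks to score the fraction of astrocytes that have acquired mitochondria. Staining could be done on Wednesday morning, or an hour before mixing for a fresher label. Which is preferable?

Comments. Overlapping cells are the usual concern, but stacks can distinguish signal inside an astrocyte from signal above it.

More troubling is that origin is inferred from a detachable marker. Anything that travels without its carrier makes the carrier seem widespread. In roots, some fluorescent reporter intended for the endoplasmic reticulum stays free and enters neighbouring cells, which then appear to express it.

Here, freshly rinsed pericytes keep releasing dye, which stains the astrocytes' own mitochondria and inflates transfer. Choose Wednesday, because donors need about a day to shed that dye.

1. Stain attached pericytes at 100 nM for 20 minutes at 37°C.
2. Rinse with PBS, then wash five times with medium.
3. Rest them in dye-free medium for 24 hours.
4. Discard the medium, rinse, harvest and wash the pellet twice before mixing.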